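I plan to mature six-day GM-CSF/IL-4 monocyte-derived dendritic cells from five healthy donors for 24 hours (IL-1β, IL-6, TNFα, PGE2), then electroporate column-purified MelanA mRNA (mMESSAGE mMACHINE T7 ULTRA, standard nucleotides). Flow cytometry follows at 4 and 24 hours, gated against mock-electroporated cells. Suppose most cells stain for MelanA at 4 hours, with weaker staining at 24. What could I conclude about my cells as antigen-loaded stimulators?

Electroporation delivers capped, polyadenylated mRNA directly to the cytosol, where translation starts quickly. The message and protein then decay, with proteasomal breakdown supplying peptides to HLA class I. Strong staining at 4 hours and weaker staining at 24 is the expected course.

Unmodified RNA can also engage innate sensors, so it might do more than supply antigen. To undermine your reading, that response would have to shut down translation or substantially impair the cells. Yours are clearly translating, and they have already had a full day of cytokine maturation. Any extra activation is likely to be modest and to push in the same direction.

You can conclude that most cells were successfully loaded and transiently express MelanA, making them suitable to take forward as stimulators. Start cocultures within a few hours of electroporation. Weaker staining at 24 hours need not mean presentation has ended, because peptide–HLA complexes can outlast the intact protein. The response of HLA-matched, MelanA-specific T cells will tell you how potent they are.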